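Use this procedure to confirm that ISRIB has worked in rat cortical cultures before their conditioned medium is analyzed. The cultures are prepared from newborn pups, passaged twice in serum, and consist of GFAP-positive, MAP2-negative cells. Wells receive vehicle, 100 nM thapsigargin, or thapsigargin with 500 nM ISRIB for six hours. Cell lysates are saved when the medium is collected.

ATF4 can mislead in cortical neurons, where ISRIB may leave it high despite partly restoring translation, whereas PERK inhibitors lower it. That behavior is not consistent across labs, so verify both outputs whenever you work with neurons. These passaged cultures are glial, and non-neuronal cortical cells lose ATF4 with ISRIB. The standard western is appropriate.

1. Run equal amounts of protein from all three conditions on one gel, so that they share transfer and exposure conditions.
2. Probe for ATF4 and normalize unsaturated bands to total protein, which corrects for uneven loading.
3. Confirm a clear rise with thapsigargin, because a weak induction makes the next calculation unstable.
4. Compute (thapsigargin − thapsigargin plus ISRIB)/(thapsigargin − vehicle) to obtain the share of induction removed.
5. Accept the batch when most of the induction is gone. In these cells, that is sufficient evidence of drug activity.
6. If ATF4 stays high, review the dosing and try the aliquot on HEK293 cells, since a preparation error or poor stock is a reasonable suspect here.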